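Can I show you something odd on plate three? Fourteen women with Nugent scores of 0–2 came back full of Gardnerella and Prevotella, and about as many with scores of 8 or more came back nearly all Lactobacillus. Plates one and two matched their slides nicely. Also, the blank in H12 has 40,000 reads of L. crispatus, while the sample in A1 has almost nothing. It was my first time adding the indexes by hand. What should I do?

It looks as though plate three was turned 180 degrees, most likely during indexing. That swaps A1 with H12, so your blank gets a sample's reads and the sample gets the blank's. It also explains the mismatches in both directions. If so, the data are fine and only need relabelling.

You can test this today. In a copy of the sample sheet, reverse both rows and columns, so A becomes H, B becomes G, and each column becomes 13 minus its number. B3, for example, swaps with G10. Then compare the whole plate with the Nugent scores again. Agreement should return to the level of plates one and two, any mock should land in its proper well, and the woman in A1 should have a low score to fit that L. crispatus.

If only part of the plate comes right, look for a reversed strip or multichannel, or a mistake in the sample sheet. Plotting the mismatches on the plate layout should show which rows or columns are involved. Contamination is a poor fit, because it wouldn't empty A1 or cleanly reverse so many profiles.

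To find where it happened, check any gel or concentration readings from before indexing. If A1 had product and H12 didn't, the turn came at indexing or later. If they were already swapped, it came earlier, and your stored DNA plate may be reversed too.

Before accepting the new labels, I'd confirm a few of the mismatched samples by species qPCR or resequencing, using DNA whose identity you trust. Then correct the entire plate, since samples that matched by chance are mislabelled too, keep the original sheet, and record the change. If no single remapping works, remake the libraries, going back to the swabs if the extracts are in doubt.

Next time, mark the A1 corner on every plate and put the blank and mock in asymmetric positions that differ between plates. It's an easy slip to make.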